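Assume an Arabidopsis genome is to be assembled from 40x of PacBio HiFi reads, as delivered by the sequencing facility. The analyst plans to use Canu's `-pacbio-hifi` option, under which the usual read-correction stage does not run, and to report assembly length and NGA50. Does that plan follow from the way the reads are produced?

A single pass over a molecule gives a noisy read, which Canu normally corrects using other reads. Handing that job to CONSENT is what cuts Arabidopsis NGA50 more than tenfold, and noisy reads should therefore enter Canu raw.

A HiFi read, however, is already a consensus of repeated passes over one molecule, with accuracy of at least 99%. The 40x is counted after that consensus, no external corrector intervenes, and Canu's HiFi settings are designed for this input. Omitting the usual correction stage is therefore right. Run `-pacbio-hifi` as planned.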